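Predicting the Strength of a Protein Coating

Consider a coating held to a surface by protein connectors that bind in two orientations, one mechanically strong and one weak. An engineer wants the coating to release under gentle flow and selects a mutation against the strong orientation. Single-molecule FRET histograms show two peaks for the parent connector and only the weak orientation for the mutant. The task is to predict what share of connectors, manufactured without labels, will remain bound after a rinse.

For independent connectors under a given load, without rebinding, the surviving share is

S = f × S(strong) + (1−f) × S(weak),

where f is the initial strong fraction and the other terms are each orientation's survival probability. For a rinse that breaks weak connections and spares strong ones, S is approximately f. The prediction therefore rests on that one input.

The histogram invites setting f to zero, but it describes a connector carrying both a mutation and dyes. Even at a chain end, a dye can penalize one orientation. The parent may tolerate this and retain two peaks, while a mildly weakened mutant loses one. Without dye, the strong orientation may still dominate, and most connectors predicted to release would hold.

Obtain f as follows.

1. Inspect models of both orientations and place dyes clear of the interfaces and mutation.
2. Set up single-molecule pulling with defined attachment sites, retaining curves that show marker unfolding from both partners.
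3. Sort curves by their full shape, since a strong complex can rupture weakly once a stabilizing domain unfolds. Verify that the proportions are independent of speed and respond oppositely to opposing mutations.
4. Compare the parent's pulling and FRET proportions. A shortage of the strong form in FRET is a warning.
5. Most importantly, pull the mutant itself with and without labels, preferably alongside both parent forms. Dye and mutation effects need not be additive.
6. Compute the odds, f/(1−f). Their labeled-to-unlabeled ratio measures dye bias, and their unlabeled mutant-to-parent ratio measures the mutation.
7. Insert the unlabeled mutant's f into the survival equation. Relocating the dye offers an additional check.

Freshly formed bonds may be distributed differently from those in a stored coating, so examine several contact times. Without these data, calculate S across the whole range from f near zero to nearly the parent's value.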